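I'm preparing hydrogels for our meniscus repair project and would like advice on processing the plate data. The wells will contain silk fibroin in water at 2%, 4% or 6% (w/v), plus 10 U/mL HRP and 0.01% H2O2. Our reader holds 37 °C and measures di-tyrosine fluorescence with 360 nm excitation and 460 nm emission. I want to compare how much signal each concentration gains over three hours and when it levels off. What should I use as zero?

Use each well's first reading. The baseline needs special treatment when digested meniscus extracellular matrix (ECM) is being crosslinked, because that material loses fluorescence for about ten minutes after HRP and peroxide are added. Subtracting its starting value can then push the curve below zero. Your wells contain just silk and the reagents, so there is no ECM background to lose.

1. Prepare triplicate wells of each silk concentration, all at the same final volume. Bring the plate and reader to 37 °C.
2. Choose a gain that leaves room for the signal to grow, and hold it fixed so that the concentrations can be compared.
3. Add HRP to 10 U/mL, then start the reaction with H2O2 to 0.01%. Mix gently to avoid bubbles.
4. Take the first reading straight away, keeping the delay as similar as you can across wells. Continue every 5 minutes for 180 minutes at 360 nm excitation and 460 nm emission.
5. For every well, calculate ΔF(t) = F(t) − F(0), where F(0) is that well's first reading. This removes the signal present at the outset.
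6. Average the three corrected curves at each concentration, and plot them with their standard deviations.
7. Report ΔF at 180 minutes as the gain in fluorescence. Time the plateau by finding where the slope approaches zero and stays there, using one slope criterion throughout. If a curve is still climbing at the last reading, say that it did not level off within the run.

Moving the zero to ten minutes would throw away real early crosslinking signal. It could also distort your comparison, since the three concentrations need not gain the same amount in that interval. Subtract the first reading from every well, and compare the gains and plateau times directly.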